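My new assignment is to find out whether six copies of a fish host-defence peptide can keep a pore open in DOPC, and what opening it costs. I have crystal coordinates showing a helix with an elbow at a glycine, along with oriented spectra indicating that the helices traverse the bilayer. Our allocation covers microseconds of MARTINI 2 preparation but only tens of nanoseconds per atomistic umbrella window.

These profiles come from short atomistic runs that inherit their peptide arrangements from coarse-grained preparation. If I encode the elbow as a turn, peptides can lodge in the pore as U shapes lasting microseconds. That could add tens of kJ/mol and hide a metastable pore, even with a curve that has stopped changing.

1. I will declare every residue helical, as the spectra suggest. This choice matters most. Only evidence of a sharp bend inside pores would justify a hinge, and the atomistic chains remain free to flex.
2. I will define ξ as the smoothed fraction of slices in a transmembrane cylinder that hold water or phosphates. Slices will be 0.2 nm in MARTINI and 0.1 nm atomistically, with their number chosen so that each flat, bare bilayer reads about 0.2.
3. With peptides adsorbed on one leaflet, I will pull to ξ = 0.7 over 50 ns at 30,000 kJ/mol and stay there for 5 µs. An unlined defect means restarting with the target raised by 0.025.
4. I will continue to ξ = 1 in steps of roughly 0.1, spending 500 ns at each.
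5. I will take windows every 0.05 up to 0.7 and every 0.025 above, relax each for 500 ns, and backmap. I will count spanning and U-shaped chains before and afterward.
6. Atomistic windows will run for about 50 ns, at 5,000 kJ/mol through 0.7 and 10,000 beyond. I will discard the first 10 ns and apply weighted histogram analysis, checking that tilts settle and the curve flattens where lining starts.
7. I will carry out the whole procedure for three replicas and for bare DOPC.

The helical default rests on one peptide and one force-field pairing, its energies lack experimental validation, and results elsewhere are mixed. To see how much my answer depends on it, I will spend any spare allocation on a hinged preparation and report that separately.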